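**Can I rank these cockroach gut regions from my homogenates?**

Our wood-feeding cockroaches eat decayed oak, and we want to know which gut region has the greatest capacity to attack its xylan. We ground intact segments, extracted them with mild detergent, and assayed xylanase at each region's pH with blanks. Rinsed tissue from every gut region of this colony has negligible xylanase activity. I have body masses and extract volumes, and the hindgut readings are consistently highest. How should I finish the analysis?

**Best answer**

Convert your existing readings to regional totals. Multiply each blank-corrected rate by extract volume over assayed volume, divide by body mass, and compare regions within each replicate.

Intact segments mislead when a region's wall carries substantial activity that probably never meets the food. In that case, you would assay the contents separately. Your rinsed tissue has almost no xylanase, so your homogenates already represent the contents, and further dissection would add nothing. If the hindgut still leads after scaling, report that it has the greatest capacity to attack xylan.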